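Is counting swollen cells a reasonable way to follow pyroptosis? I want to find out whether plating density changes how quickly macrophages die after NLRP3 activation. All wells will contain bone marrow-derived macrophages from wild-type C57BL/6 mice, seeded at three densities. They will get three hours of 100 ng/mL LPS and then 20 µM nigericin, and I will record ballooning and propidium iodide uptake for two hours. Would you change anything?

Your design suits the question. Swelling after nigericin becomes misleading when mouse macrophages lack gasdermin D. Those cells can look necrotic even though they have cleaved caspase-3 and caspase-8, while ATP makes them shrink into apoptotic bodies. Not every lab gets that result, so someone scoring the shape of such knockouts should try both triggers first.

Every one of your wells holds wild-type cells, with gasdermin D free to form pores. They undergo pyroptosis with nigericin, swelling and taking up propidium iodide just as they would with ATP. The ballooning therefore means what you take it to mean, and changing the trigger would gain you nothing.

Include an LPS-only well at each density to measure background death, keep the medium volume equal, and begin recording as soon as the nigericin goes in. Express swollen, dye-positive cells as a fraction of the starting cells in each field, so that crowded wells don't score higher simply by holding more cells. Then compare the time courses, using nigericin as you planned.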